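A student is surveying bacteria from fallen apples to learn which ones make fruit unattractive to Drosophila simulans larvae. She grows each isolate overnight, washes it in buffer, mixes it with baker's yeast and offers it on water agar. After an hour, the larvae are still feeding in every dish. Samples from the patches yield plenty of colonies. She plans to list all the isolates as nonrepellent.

**Do the colonies show that the larvae had something to avoid?**

No, they show only that the bacteria were alive. Stationary-phase Erwinia carotovora Ecc15 repels Drosophila larvae on nutrient agar but fails to on plain agar, apparently because it needs fresh nutrients to make its cues. Yeast paste does not suffice. Her isolates might share that requirement.

**How should she repeat the survey?**

She should place 100 µL of each mixture on both LB agar and water agar, wait 30 minutes at room temperature, and add at least 40 rinsed second instars. She should then follow departures in darkness for 2.5 hours or longer. Live Ecc15 on LB serves as the positive control and checks whether her fly species responds. Clean yeast, killed cells and harmless E. coli on LB are the negative controls.

**What if larvae leave Ecc15 but still stay on an isolate?**

She can report no avoidance at the doses, substrates and durations tested. Nutrients do not make every bacterium repellent, and slower responses remain possible.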